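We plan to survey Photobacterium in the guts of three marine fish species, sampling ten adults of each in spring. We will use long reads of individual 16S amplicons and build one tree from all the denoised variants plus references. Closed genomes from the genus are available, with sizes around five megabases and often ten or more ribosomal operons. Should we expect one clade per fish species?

Possibly not, even if each fish has its own bacterium. Your method reads repeated genes one at a time. Whenever repeats differ enough within a cell, they can join separate branches and make one organism resemble several.

Your many operons provide that opportunity, which could inflate diversity or blur host patterns. It happens in Endozoicomonas, where about a third of sequences can lie outside the main copy type. For your bacteria it is a suspicion to test.

Extract every 16S copy from the closed genomes and put them on a tree. If each genome's copies cluster together, pool your data. Otherwise, use recurring within-genome differences to classify both reads and references, and analyze each type alone. Even filtered Endozoicomonas trees can differ in two-thirds of their splits, so trust only fish-specific clades that likelihood, parsimony and Bayesian inference all recover.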